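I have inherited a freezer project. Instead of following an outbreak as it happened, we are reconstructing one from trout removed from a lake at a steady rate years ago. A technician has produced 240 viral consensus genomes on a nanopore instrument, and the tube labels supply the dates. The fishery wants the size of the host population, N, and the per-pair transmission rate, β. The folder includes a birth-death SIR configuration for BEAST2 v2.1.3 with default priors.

Archived tissue and nanopore reads still leave me with the same inference problem. That configuration can converge on about five times the true N and a tenth of the true β. I'll keep it for removal and sampling rates, where it does better, and check N and β through approximate Bayesian computation with a tree-shape kernel.

I need a bifurcating maximum-likelihood tree, rooted and dated. Each proposal gets ten simulated trees, randomly pruned to 240 tips. I'll ladderize everything and rescale each tree's mean branch length to one.

Similarity K totals Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) across internal-node pairs, one from each tree, with d² the summed squared differences between corresponding child branches. Δ vanishes for tips or unlike child configurations. My score k averages K(A,B)/√[K(A,A)K(B,B)].

With flat priors and symmetric moves, I'll run 10,000 steps, accepting with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t) at step t.

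Not every lab sees this bias, so I'll measure both methods' errors on simulated alignments mimicking our archive.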